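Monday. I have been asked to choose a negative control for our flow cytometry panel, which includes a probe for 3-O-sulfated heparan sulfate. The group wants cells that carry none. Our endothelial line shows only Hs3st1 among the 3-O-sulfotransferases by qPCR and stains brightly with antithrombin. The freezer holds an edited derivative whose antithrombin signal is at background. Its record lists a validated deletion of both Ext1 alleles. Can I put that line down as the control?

I am being asked to certify an absence, so what does the claim rest on? If these were Hs3st1 knockouts, I would hesitate. Such cells still make heparan sulfate, and plenty of 3-O-sulfate can persist in motifs that antithrombin ignores, even with no other isoform detectable. I would need LC-MS/MS covering tetrasaccharides to see what remained.

But the deleted gene is Ext1. Without it, the cells cannot polymerize heparan sulfate, so there are no chains to carry overlooked motifs. The absence follows from the genotype, and the antithrombin result simply agrees. Mass spectrometry would not change my choice, so I will use this line.

I will thaw it alongside the parent, detach both with EDTA to preserve surface proteoglycans, and stain equal numbers at the same probe concentration. Each gets a no-probe tube, and I will compare median fluorescence in live single cells. On the panel sheet I will enter "Ext1-null, heparan sulfate-deficient negative control," so everyone knows that it lacks the whole chain.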